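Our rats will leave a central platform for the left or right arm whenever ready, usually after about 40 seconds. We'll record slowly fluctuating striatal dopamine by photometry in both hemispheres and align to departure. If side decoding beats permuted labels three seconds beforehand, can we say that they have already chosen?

Your lead time is an indirect score, and such scores can be inflated by qualities unrelated to their purpose. Listeners judging whether a tone rises, for instance, tend to say yes just because it is high.

For you, slow may masquerade as early. Dopamine that differs at departure will have differed shortly before, and you omit similar swings when the rat stayed put. I'd suspect that three seconds overstates any commitment.

Aligned ramps can reflect relaxation time alone, without forecasting anything, and permutation won't reveal this. Sample past-only windows evenly through the waits, ignoring departures, and test whether they predict the next choice in held-out blocks. Then simulate signals with your dynamics and randomly gated departures. If they give the same ramp, its onset cannot date the decision.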